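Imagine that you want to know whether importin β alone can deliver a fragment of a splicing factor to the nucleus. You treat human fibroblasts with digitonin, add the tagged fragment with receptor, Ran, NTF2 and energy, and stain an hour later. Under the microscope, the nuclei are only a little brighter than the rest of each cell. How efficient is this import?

It may be better than it looks, because leftover cytoplasmic structures hold cargo through your washes. Repeat the reaction with 0.01% Triton X-100. You might expect leaky nuclei, but dose matters: 0.25% lets antibodies in, whereas 0.01% can reduce sticking while nuclei keep antibodies out and concentrate cargo. Your slightly weaker fallback is BSA at a full 1%. The benefit has not been quantified, so image both beside an unblocked sample. Then stain for PARP without further permeabilization, and accept the low dose if only the high dose gives nuclear staining.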